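A biological marker is only known to be specific among the cells in which somebody has looked. Elsewhere, it may lend one cell type's name to another.

In roundworms, a genetic switch called the rab-3 promoter is used to silence genes just in neurons. As the animals age it can also operate in the gut, so neurons may get undeserved credit for effects on longevity.

In monkey brains, the stain SMI-32 supposedly singles out pyramid-shaped neurons. It also colors some many-branched cells, probably of another class, and their proteins can then be ascribed to the wrong kind of neuron.

Now picture a forestry project.

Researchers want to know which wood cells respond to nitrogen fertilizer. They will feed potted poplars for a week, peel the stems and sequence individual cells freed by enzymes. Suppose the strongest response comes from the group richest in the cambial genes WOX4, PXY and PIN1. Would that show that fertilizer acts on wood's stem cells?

Here the equivalent of the gut is the rays, ribbons of storage cells that also express those genes. Peeling discards most stem cells, so a response at development's finish could be placed at its start. Staining for a few genes can reinforce the error, because rays adjoin the stem-cell layer.

Laboratories disagree on this, so the team should check. It should laser-cut rays, vessels and fibers from frozen sections, sequence three samples of each, and match its groups to those complete expression profiles before deciding which comes first.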